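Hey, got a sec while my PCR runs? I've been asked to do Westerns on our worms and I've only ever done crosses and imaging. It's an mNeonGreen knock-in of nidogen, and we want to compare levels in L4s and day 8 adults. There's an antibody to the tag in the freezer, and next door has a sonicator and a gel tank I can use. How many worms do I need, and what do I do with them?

Start with 100 L4s or 50 adults per lane, in three independent batches, plus untagged N2 to check the antibody. Set up the ageing cohort first with plenty of spares, transferring daily while they lay to exclude progeny.

Pick three lanes' worth into M9 with 0.01% Triton so they don't stick, wash three times, leave about 30 µL and freeze at -80°C. Add an equal volume of 2x Laemmli with fresh DTT, heat at 95°C for five minutes, sonicate in short bursts until no carcasses remain, then reheat and spin.

Run 20 µL on a 4 to 12% gel, expecting roughly 200 kDa for tagged full-length NID-1, plus possible shorter isoforms. Wet transfer to PVDF overnight at 30 V in the cold, so ask next door about transfer kit, a matching HRP secondary and ECL. Image a Ponceau stain, block in 5% milk for an hour and incubate in primary overnight at 4°C, starting at 1:1,000. Wash in TBST, add secondary for an hour, wash again and develop.

Normalise to total protein, since actin can change with age, but also compare signal per worm, because yolk inflates adult protein. Older matrix may extract less well, so if the adult band is weaker, check against your imaging and try extracting with 8 M urea, without boiling.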